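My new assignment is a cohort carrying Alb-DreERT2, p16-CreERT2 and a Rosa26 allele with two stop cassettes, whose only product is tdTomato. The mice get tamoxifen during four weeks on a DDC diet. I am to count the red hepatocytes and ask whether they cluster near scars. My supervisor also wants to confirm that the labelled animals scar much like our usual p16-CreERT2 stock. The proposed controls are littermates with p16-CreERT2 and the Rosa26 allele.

Rejecting these controls in haste would sacrifice the matched p16 knock-in for nothing. A control keeping the broad driver takes priority when that driver leaves a whole lineage one leaky stop away from diphtheria toxin receptor, so that repeated toxin could cause scarring. Our allele makes only tdTomato, and read-through would at worst give faint fluorescence. That route to injury does not exist here. I will keep the proposed littermates, match their tamoxifen and diet, score collagen blind, and map the red cells against the scars.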